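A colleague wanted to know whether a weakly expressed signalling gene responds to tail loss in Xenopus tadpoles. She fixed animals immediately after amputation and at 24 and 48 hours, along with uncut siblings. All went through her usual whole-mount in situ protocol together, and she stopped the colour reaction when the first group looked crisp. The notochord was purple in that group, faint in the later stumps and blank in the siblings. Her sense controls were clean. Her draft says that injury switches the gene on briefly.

The draft's conclusion does not yet follow, because a gene with constant expression could give the same pictures. Reagents pass poorly into an intact notochord. Amputation opens it, and wound epithelium covers it again within a day. Processing the groups together leaves that difference in place, and she stopped development by watching the group that stains most easily. Clean sense controls argue against background and trapping, but say nothing about penetration.

The essential change is to set the conditions using healed tails. She should repeat the work as follows.

1. Pilot proteinase K concentration and temperature on healed stumps, beginning at 10 µg/mL and room temperature. Choose conditions that reveal the notochord and preserve the wound epithelium and blastema.
2. Digest the 24- and 48-hour samples for 15 minutes.
3. Give every wash in PBS with 0.2% Tween 10 minutes.
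4. Develop in BM Purple with levamisole for about 24 hours, stopping sooner if matched sense controls darken. A notochord that is blank after a few hours cannot be scored as negative.
5. Keep freshly cut tails as positive controls under the ordinary protocol, and put some through the extended one, even though they may saturate.
6. Fix intact siblings and only then cut their tails. Antisense-specific staining in these opened notochords means the transcript was there before injury.
7. Confirm any remaining change by hybridizing on sections or examining a reporter line. Sectioning her stained whole mounts will not bypass the barrier. Quantitative RT-PCR can check the overall trend, though stumps include other tissues.

The timings rest on limited qualitative experience with weak transcripts, and the contribution of each lengthened step is unknown. They can restore detection without making access equal, so she should not treat depth of colour across time points as transcript abundance.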